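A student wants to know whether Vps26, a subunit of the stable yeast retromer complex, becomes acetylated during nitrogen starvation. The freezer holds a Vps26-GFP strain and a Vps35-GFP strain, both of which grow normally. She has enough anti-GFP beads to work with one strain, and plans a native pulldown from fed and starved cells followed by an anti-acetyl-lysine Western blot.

**Which strain should she use?**

She should use Vps35-GFP, which brings down Vps26 untagged. She then divides the acetyl signal at the native Vps26 band by the amount of Vps26 recovered.

**Why not use the healthy Vps26-GFP strain?**

A terminal tag can suppress a protein's acetylation while leaving growth and assembly normal, so a blank band could be a false negative.

**Is Vps26 certain to be affected?**

No. The evidence comes from one protein, the septin Shs1. She can check later by comparing signal per unit protein for tagged and untagged Vps26.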